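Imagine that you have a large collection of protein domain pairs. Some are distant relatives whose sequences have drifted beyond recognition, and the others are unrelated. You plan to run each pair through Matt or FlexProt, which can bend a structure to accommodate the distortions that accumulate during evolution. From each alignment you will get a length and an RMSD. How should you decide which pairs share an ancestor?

Use the program to learn which residues correspond, then throw away its fragment movements. Go back to the original coordinates, superpose all N matched Cα pairs at once, and calculate that RMSD. Why? Because bending flatters unrelated domains too. Even with restricted or penalized bends, the bent RMSD from these programs distinguishes relatives from decoys less well than the rigid value. Now rank by RMSD − mN, lowest first, tuning m and the cutoff to exclude the most random decoys while retaining at least 90% of known relatives. Make your calls on that score.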